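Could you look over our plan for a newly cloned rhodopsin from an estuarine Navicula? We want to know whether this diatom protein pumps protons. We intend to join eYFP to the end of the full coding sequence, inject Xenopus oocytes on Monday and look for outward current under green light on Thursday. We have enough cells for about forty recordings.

Divide those recordings among three versions of your protein and a known pump. A lone fusion could mislead you: attaching eYFP directly cripples or eliminates the oocyte current of another diatom rhodopsin, FcR1, which is barely detectable even unmodified. Whether Navicula's protein follows suit is an open question.

1. Give every version the same leader. Trim the native N terminus, then put rat gastric H+/K+-ATPase β-subunit residues 1–105 and Coccomyxa subellipsoidea rhodopsin residues 1–10 in front, in that order.
2. Leave one version untagged and fuse eYFP directly to the second. End the third with the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. This last arrangement works best for FcR1.
3. Inject 30 ng of cRNA per cell, using one batch, and record after two to three days in 1 µM all-trans-retinal.

Keep the direct fusion if its current is adequate. If it is the only failure, test proton pumping with either alternative. Should all three stay silent while the control works, examine surface expression before declaring the protein inactive.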